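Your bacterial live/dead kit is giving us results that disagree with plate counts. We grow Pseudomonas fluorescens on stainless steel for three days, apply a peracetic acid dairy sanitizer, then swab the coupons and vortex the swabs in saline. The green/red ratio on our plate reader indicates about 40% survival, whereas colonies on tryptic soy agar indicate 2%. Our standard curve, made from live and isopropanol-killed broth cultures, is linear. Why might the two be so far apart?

Most likely, the stain is counting killed cells as live. It reports whether membranes exclude propidium iodide, and peracetic acid can kill by oxidizing proteins and other cell components without making the membrane fully permeable. Isopropanol destroys membranes, so your linear curve doesn't validate the assay for this sanitizer. For now, I'd trust the plates more.

The plates may also underestimate survival. You don't mention a neutralizer, and sanitizer carried into saline keeps killing. At the end of the contact time, immerse coupons in Dey-Engley broth or buffer containing 0.1 to 0.5% sodium thiosulfate plus catalase, and confirm neutralization with a small spiked inoculum. Injured cells can also fail to grow, so compare your usual agar with agar containing 0.1% sodium pyruvate, incubated at 25 to 28 °C for 72 hours.

The third candidate is the biofilm sample itself. Clumps yield single colonies, while extracellular DNA and background fluorescence distort the ratio, especially at low cell numbers. Vortex with glass beads for a minute, bath-sonicate for about five minutes, and check dispersal microscopically. Wash cells into saline before staining, since broth interferes, and subtract a sterile coupon blank.

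The quickest test is to split one dispersed biofilm suspension into untreated, isopropanol-killed, normal sanitizer and deliberately lethal sanitizer portions. Neutralize, wash, then stain and plate each. If the lethal portion gives no colonies but still reads substantially live, the stain is unsuitable as a survival measure here. If pyruvate raises counts, injury contributes. Separately, compare coupons with and without neutralizer to reveal carryover.

If the gap persists, report log reduction in CFU per square centimetre and describe the fluorescence as membrane integrity. Viable but nonculturable cells remain possible, but green staining alone doesn't demonstrate them.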